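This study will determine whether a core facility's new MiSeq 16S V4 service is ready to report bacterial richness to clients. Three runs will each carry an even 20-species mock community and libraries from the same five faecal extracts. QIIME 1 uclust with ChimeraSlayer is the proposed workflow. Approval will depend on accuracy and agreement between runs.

We will not tune the abundance threshold to yield 20 OTUs, because severe filtering can improve agreement between runs while deleting real members. We will remove OTUs supported by two reads or fewer, then those under 0.005% of total reads. A remaining several-fold mock excess, which this workflow can produce, will trigger chimera and contamination checks and reprocessing with UPARSE, mothur or a denoiser. Neighbouring thresholds will then be assessed on blinded faecal replicates. We will approve only settings that retain every mock member and credible, reproducible faecal sequences.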